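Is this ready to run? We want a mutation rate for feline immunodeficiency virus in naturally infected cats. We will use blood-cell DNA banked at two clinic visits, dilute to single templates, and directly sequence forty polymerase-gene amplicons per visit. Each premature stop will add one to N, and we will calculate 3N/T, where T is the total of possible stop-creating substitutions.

Several sequences will come from each animal, so the same change may turn up more than once. Matching changes can be copies of one ancestral event, or separate hits on an unusually vulnerable site. Neither kind can simply be added to a tally of ordinary copying errors.

Both are plausible in your cats. A stop need not end a lineage: defective viral genomes can persist, probably helped by intact ones, and a provirus is copied whenever its cell divides. Also, HIV-1 cellular DNA often carries stops made by the host's APOBEC3 enzymes, which is reason to check a related virus. Either process would make you overstate the polymerase's error rate.

Keep the bench work, but change the counting. Begin by looking for excess G-to-A changes at tryptophan codons in contexts favoured by feline APOBEC3. If you find editing, analyse those targets separately, with their own numerator and denominator. Independent matches are likely there even in small samples, so collapse them only given evidence of descent, such as shared mutations outside the hotspots.

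At the remaining sites, chance matches among eighty genomes are negligible at ordinary error rates. Combine both visits and count an identical stop once per cat, unless it clearly arose in different founder lineages. Leave all scored genomes in T, list the repeats, and present your original calculation as a sensitivity analysis.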